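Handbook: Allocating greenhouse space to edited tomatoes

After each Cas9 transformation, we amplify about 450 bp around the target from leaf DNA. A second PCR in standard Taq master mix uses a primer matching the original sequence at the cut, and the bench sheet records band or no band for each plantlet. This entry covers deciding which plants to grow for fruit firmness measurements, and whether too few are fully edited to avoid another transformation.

A quick tally could send fully edited plants to the compost and trigger months of needless tissue culture. At 1.5 mM MgCl₂, Taq can extend the wild-type primer on small-indel alleles, giving a misleading band.

1. Gather wild-type and sequenced mutant templates. Include one-base indels, because they are easily mistaken for wild type.
2. Try an annealing gradient in ordinary mix. At plant loci, 62–65 °C with 16–30 cycles can suffice, but experience varies between labs, so check every primer pair.
3. In parallel, supplement magnesium-free buffer with 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂, keeping dNTPs at 200 µM, and run 40–45 cycles. Fine steps matter because slightly too little magnesium stops all amplification.
4. Choose conditions giving three wild-type positives in three repeats and blank mutants. Test 1% wild type in mutant DNA, because chimeric plants may retain little.
5. Rescreen before allocating space. Keep plants with a first-round product but no selective band, and sequence them, since in-frame edits may leave a working protein.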